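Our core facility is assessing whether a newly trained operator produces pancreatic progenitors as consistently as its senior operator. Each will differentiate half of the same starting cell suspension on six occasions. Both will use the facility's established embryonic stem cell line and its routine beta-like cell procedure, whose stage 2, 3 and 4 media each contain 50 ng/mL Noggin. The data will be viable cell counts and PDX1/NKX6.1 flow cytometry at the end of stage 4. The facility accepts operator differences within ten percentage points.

The primary outcome will be the percentage of PDX1+/NKX6.1+ cells. That measure can overstate usable progenitors when cultures are made without BMP inhibition, because CDX2 and other intestinal genes may then be active within the double-positive population. Here both operators supply Noggin continuously, using an unchanged procedure on its established line. The standard two-marker analysis is appropriate and will proceed as follows.

1. Both operators will harvest on the same day of differentiation and record viable cells per well. Matching the harvest time prevents culture age from appearing as an operator effect.
2. Samples from each occasion will be coded, stained together and acquired with the same cytometer settings. Definitive endoderm and fluorescence-minus-one controls will guide the gates.
3. An analyst unaware of the operator will exclude debris, doublets and dead cells. The outcome will be calculated as double-positive events divided by live single-cell events, multiplied by 100.
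4. Replicate wells will be averaged to give one value per operator per occasion. The senior operator's value will then be subtracted from the trainee's, producing six paired differences.
5. The mean difference will be reported with its 90% confidence interval, calculated as the mean ± 2.015 × the standard deviation of the differences ÷ √6. All pairs will also be plotted so that an erratic run remains visible.
6. The trainee will qualify if the entire interval lies between −10 and +10 percentage points. An interval that crosses either boundary will mean that equivalence has not been demonstrated, and will prompt a review of technique.
7. Progenitors per well, obtained by multiplying the viable count by the double-positive fraction, will be summarized as a secondary outcome to reveal handling losses.

Runs will be excluded only for documented contamination, instrument failure or failed staining controls. Batches meeting the usual release criteria will continue into endocrine induction on the normal schedule.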